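A measurement of size cannot distinguish two things of equal size, and the expected one usually gets the credit. Enzymologists, for example, use product length to measure how often reverse transcriptase jumps from its starting template to an acceptor. Jumps to another copy of the starting template can give that length too, inflating the count until the bands are sequenced.

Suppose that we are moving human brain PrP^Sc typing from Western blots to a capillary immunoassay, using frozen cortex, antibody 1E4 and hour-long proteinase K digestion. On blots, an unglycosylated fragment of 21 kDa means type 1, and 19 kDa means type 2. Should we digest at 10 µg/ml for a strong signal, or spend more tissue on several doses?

Here too, size alone would identify one member of a family of related products, so unrecognised relatives could be counted as type 2. On 1E4 blots, mild digestion lets both type 1 and protease-sensitive abnormal PrP appear at 19 kDa, probably because the antibody favours a short, weakly resistant fragment. The same should be suspected in capillaries.

Choose several doses, because underdigestion can make the apparent fragment smaller. Survival under more enzyme supplies the second criterion, as sequence does for the enzymologist. Digest at 0, 5, 10, 25, 50 and 100 µg/ml beside type 1, type 2 and non-CJD controls, and compare with 1E4 and 3F4 blots. Assign type only from the peak persisting above 25 µg/ml, normally at 50 or more, where all controls read correctly.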